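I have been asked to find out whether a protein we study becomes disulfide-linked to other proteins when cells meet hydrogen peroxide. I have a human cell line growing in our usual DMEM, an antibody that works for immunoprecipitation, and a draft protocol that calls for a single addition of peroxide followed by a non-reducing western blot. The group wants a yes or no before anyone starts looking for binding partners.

What would a blank lane mean? Our DMEM contains 25 mM glucose. Glucose feeds NADPH production, so thioredoxin and glutathione could be removing disulfides as they form. Peroxide-induced p53 complexes can be nearly invisible in such medium, yet rival those from diamide after low-glucose culture. The evidence is thin and the mechanism untested, so I should compare both media for my protein.

The decision comes before seeding. I will grow and treat one set in 5.6 mM glucose and keep another at 25 mM. Moving cells into PBS just for the exposure is no substitute. No adaptation time is established, so I will try overnight and several days.

Each medium needs untreated cells, an early-sampled peroxide titration, and a positive control of 200 µM diamide for 15 minutes. I will block with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, lyse with 100 mM iodoacetamide, and immunoprecipitate. Discrete upper bands that collapse with reductant will count as a yes. Either answer goes to the group with its glucose concentration.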